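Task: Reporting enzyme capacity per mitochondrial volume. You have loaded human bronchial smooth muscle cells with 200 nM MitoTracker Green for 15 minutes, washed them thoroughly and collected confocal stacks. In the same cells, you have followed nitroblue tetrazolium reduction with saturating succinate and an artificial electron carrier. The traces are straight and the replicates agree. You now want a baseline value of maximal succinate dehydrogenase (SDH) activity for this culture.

Treat these rates as probable underestimates. Even this routine MitoTracker Green loading can lower SDH activity, and neither washing nor the carrier prevents it. Straight traces do not exclude inhibition. No correction factor is established, so assay unlabelled sister cultures to obtain your baseline and the size of the bias.

For same-cell measurements, switch to matrix-targeted GFP, which has no detected effect on activity. The evidence is limited, so check labelled, imaged cells against unlabelled ones. Remeasure volumes too, because GFP gives higher volume densities than MitoTracker Red and labels cannot be assumed interchangeable.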